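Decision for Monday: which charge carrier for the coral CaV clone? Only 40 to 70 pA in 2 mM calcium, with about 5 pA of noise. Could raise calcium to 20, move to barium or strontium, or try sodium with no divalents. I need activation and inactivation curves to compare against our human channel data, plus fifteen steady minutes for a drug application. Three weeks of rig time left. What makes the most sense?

I'd use 20 mM barium on Monday and record a few human channel cells in the same solution. It will probably give you several times more current, and it reduces both potassium currents and calcium-dependent inactivation. Matching solutions matters because changing divalents can shift the curves by 10 mV or more.

1. Spend the first two days switching cells from 2 mM calcium to barium, then pulsing every 15 to 20 s for fifteen minutes. Look for at least 150 to 200 pA and less than about 15% drift. Use a cesium internal with 10 mM EGTA, 4 mM MgATP and 0.3 mM GTP, and keep sulfate and phosphate out of the bath.

2. If barium gives little gain or runs down, use 20 mM calcium. It is also the better choice if calcium-dependent inactivation is part of your comparison.

3. Try strontium only if both disappoint. Skip divalent-free sodium, which alters gating and rarely keeps a seal happy for fifteen minutes.

Commit by Wednesday, collect coral and human curves through week two, and leave week three for the drug and time-matched vehicle controls. Keep the carrier the same for both, since block can depend on it. If you're using mammalian cells, a day or two at 28 to 30 °C often improves expression.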